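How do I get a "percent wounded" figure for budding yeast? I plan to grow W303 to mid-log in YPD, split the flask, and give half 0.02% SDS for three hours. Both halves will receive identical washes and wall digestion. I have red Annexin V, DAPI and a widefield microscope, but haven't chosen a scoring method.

Best answer: People tend to fret about handling damage, but your identically processed half covers that. The harder issue is turning "labelled" into "wounded". Markers often turn up in places their original testing never covered, and everything there joins your total. The genetic label Atoh1-CreERT2 picks out touch-sensing Merkel cells in mouse skin, yet can mark mostly other cells in the mouth.

In yeast, Annexin V also finds phosphatidylserine at the bud scars of untreated cells, so counting every patch would put intact mothers among the casualties.

Co-stain with Calcofluor white and take z-stacks. Ignore patches on chitin rings (scars), keep those on chitin spots (wounds), and divide cells with a patch outside scars by all cells scored. Measure scar staining in your untreated half, as its frequency isn't well established.

DAPI alone misses most wounds, apparently through fast calcium-dependent resealing. Use it on undigested cells for 15 minutes, with and without SDS, each with and without 20 mM EGTA. Expect a small minority positive with SDS alone, and most with both.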